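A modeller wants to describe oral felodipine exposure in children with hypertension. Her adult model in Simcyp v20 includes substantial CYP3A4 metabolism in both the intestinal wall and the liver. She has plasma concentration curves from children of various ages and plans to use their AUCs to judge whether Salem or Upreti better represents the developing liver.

A quick comparison of the two defaults would credit the liver with a difference partly made in the gut. The remedy follows from how an oral AUC arises.

First, the dose must be absorbed, survive the intestine and survive the liver, giving AUC = dose × fa × Fg × Fh / CL.

Second, with a well-stirred liver as the only route of systemic elimination, Fh/CL reduces to 1/H, where H is the unbound fraction times hepatic intrinsic clearance.

Third, write Fg = 1/(1 + G), where G is intestinal metabolic activity relative to transfer into blood. Then AUC = dose × fa / [(1 + G) × H].

AUC therefore constrains only a product. If G is really 4 but the model uses 2, the prediction is 5/3 of the truth even with a perfect liver. When G is small, or dosing is intravenous, this hardly matters.

Fourth, v20 changes both terms together. Salem arrives with a maturing intestinal profile, and Upreti arrives with none. The terms must be varied independently:

1. Note the intestinal settings that accompany each hepatic choice.
2. Enter a maturing gut under both livers, then a flat gut, then a gut carrying Upreti's hepatic parameters. Freeze CYP3A5 ontogeny throughout.
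3. Export the two abundances, Fg and clearance by age. As the equation requires, raising either abundance should reduce AUC.
4. Form FE = predicted/observed for AUC, Cmax and trough. With sparse samples, read predicted Cmax at the observed peak time.
5. Calculate bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). The latter is acceptable up to 2 and good up to 1.25.
6. Regress FE on age and seek low error with almost no slope. If changing the gut reorders the livers, these data cannot identify hepatic maturation.

The algebra does not say which curve is true. Upreti in both organs can work for tacrolimus, but the evidence is limited and varies by laboratory, so she must check it against her felodipine observations.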